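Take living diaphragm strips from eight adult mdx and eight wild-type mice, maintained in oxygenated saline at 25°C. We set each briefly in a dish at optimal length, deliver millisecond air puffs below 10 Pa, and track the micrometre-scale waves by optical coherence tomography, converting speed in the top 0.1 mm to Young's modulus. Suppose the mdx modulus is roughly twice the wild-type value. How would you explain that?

Let's start with what we measure. The calculated modulus scales with wave speed squared, so a doubling means that waves travel about 1.4 times faster in mdx tissue. We also know that the adult mdx diaphragm undergoes repeated degeneration and marked fibrosis, replacing compliant muscle with collagen-rich matrix.

Could we have injured the strips and measured contracture? Dystrophic fibres are fragile, so damage could affect them preferentially. But our puffs are below 10 Pa, roughly ten thousand times less than the stress that muscle generates itself, and micrometre motion over millimetre wavelengths gives strains below roughly one percent. The imaging uses weak near-infrared light, and a thin strip at 25°C tolerates a brief stay in a dish well. None of this is likely to cause the widespread contracture needed to double stiffness.

We should also consider geometry. A diaphragm is thinner than the likely wavelength, so even waves tracked in the top 0.1 mm feel its thickness, and mdx strips can be thicker. In the most sensitive case, pure bending, apparent modulus rises about in proportion to thickness, so we would need strips about twice as thick to explain everything. A difference of a few tens of percent is more plausible. That could shift the ratio without removing the effect, and we can check thickness in the same images.

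We would therefore explain the result as real passive stiffening of the mdx diaphragm, most likely from collagen accumulation and cross-linking following dystrophin loss. We should report it as a roughly twofold increase in effective modulus at optimal length, since muscle is anisotropic and under resting tension. Collagen staining or hydroxyproline measurements on the same strips would test the attribution to fibrosis.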